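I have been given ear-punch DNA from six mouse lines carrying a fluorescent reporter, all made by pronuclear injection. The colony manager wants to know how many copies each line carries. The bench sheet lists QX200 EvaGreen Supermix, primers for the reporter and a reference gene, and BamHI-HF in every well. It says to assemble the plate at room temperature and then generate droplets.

These insertions are often tandem arrays, and an unbroken array enters one droplet and counts once. So my answer depends on BamHI-HF, which may barely cut in this mix on the bench. I could report a many-copy line as a low-copy one.

First I will check that BamHI cuts between copies and spares both amplicons. Then I will set up two 22 µL reactions with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, giving one 15 minutes at room temperature and the other 15 minutes at 37 °C. They go on a gel with untreated DNA and a digest in the enzyme's own buffer. I want a smear like that digest, and I expect to need the warmth. If both fail, I will digest separately and dilute in.

A smear cannot prove that every copy came apart, so one line must also give the same copy number as its predigested counterpart. Warmed blanks must show no extra positives. This behavior is thinly documented, so my own checks will decide.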